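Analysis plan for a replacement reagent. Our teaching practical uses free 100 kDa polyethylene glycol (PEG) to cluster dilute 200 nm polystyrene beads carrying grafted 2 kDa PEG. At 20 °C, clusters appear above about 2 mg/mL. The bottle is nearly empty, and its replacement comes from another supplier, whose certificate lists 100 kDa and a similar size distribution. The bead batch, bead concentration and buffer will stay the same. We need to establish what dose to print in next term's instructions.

Center the test series on the existing onset of 2 mg/mL. A much higher range would be needed if we were moving to short PEG of 2–8 kDa, which can take roughly 40–50 times the mass concentration on beads like these, possibly because small coils enter the grafted layer. Both of our bottles contain 100 kDa chains, however. The coil size and the resulting depletion attraction should be unchanged, so this is an ordinary reagent check.

1. Prepare a 10 mg/mL stock from each bottle in the usual buffer, and let the polymer dissolve completely.
2. Dilute each stock so that mixing 1:1 with beads gives final PEG concentrations of 0, 1, 1.5, 2, 2.5, 3 and 4 mg/mL. Prepare duplicate tubes, all at the usual final bead concentration, since that also affects onset.
3. Hold the tubes near 20 °C, because warming can change how PEG interacts with the beads.
4. Examine samples by microscopy after one day, one week and two weeks. Long chains produce strings and branched clusters that develop slowly and may never settle, so the absence of sediment does not count as a negative result.
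5. Define onset as the lowest concentration at which both duplicates show more clustering than the polymer-free control. Report it together with the highest negative concentration. Extend the series upward if every tube stays dispersed.
6. Dilute a positive sample to well below onset and confirm that the clusters come apart, as depletion flocs should.
7. Compare the bottles at matching times. If their onsets agree within one concentration step, keep the current dose, provided it lies above both. Otherwise, check the stock preparation, repeat with finer spacing, and print a dose just above the new bottle's confirmed onset.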